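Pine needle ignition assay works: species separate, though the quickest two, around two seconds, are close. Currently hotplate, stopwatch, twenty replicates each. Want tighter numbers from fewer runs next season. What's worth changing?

Replace the stopwatch with video first. Hand timing adds errors of around 0.2 s, which is a tenth of your quickest ignition times. In order of likely return, I would make these changes:

1. Film at 120 or 240 frames per second, and count from needle contact to first sustained flame. Use the original file, since slow-motion exports can distort timing.
2. Try the plate 25 to 50 °C cooler. Stretching the quickest times to five seconds or more may separate that pair, but check that the slowest species still lights reliably. If cooling doesn't help, try wire mesh about 1 cm above the plate, since direct contact can heat fine fuels fast enough to hide differences. Needles may only smoulder there, so test it first. Keep a few runs at the old setting to link the seasons.
3. Standardise loading. Use the same mass and needle length, dropped as a single layer onto a marked spot, because contact with the plate controls heating.
4. Steady the conditions. Shield against draughts, brush off residue, and let the surface return to temperature, checked with a thermocouple.
5. Equalise moisture if you test dry needles, using 48 hours at 60 °C and sealed storage. For fresh needles, measure it on a subsample.

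Trial this with ten runs each of the close pair. Replication scales with variance, so cutting the standard deviation by 30% lets ten runs match your present twenty. Spread those across separate trees, and if the pair still overlaps, report them as similarly ignitable.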